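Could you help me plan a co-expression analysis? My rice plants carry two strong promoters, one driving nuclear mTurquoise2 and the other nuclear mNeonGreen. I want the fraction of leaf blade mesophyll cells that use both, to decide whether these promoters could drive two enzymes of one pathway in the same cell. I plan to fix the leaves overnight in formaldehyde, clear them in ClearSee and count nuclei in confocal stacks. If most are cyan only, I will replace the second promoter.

Your two reporters respond very differently to that preparation. In fixed, ClearSee-treated rice mesophyll, nuclear mTurquoise2 is bright after just 1.5 hours of fixation, whereas mNeonGreen is weak and visible only at cut edges. Overnight fixation does not rescue it, and neither does scraping. Cells using both promoters would look cyan only, and you could reject a good promoter.

Collect both channels from living leaves instead. Cut a 4 cm segment and scrape its upper surface two or three times with a razor blade. Transfer it to phosphate-buffered saline and mount it with the scraped face towards the objective. Scraping takes off the epidermis and some mesophyll, so count only in areas where the cells remain intact.

The mNeonGreen signal is clear this way, but autofluorescent structures remain. Set a threshold for each channel using scraped wild type imaged at the same depth and settings. For each plant, divide the number of mesophyll cells with double-positive nuclei by the total number of intact mesophyll cells examined. Base your promoter choice on that live fraction.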